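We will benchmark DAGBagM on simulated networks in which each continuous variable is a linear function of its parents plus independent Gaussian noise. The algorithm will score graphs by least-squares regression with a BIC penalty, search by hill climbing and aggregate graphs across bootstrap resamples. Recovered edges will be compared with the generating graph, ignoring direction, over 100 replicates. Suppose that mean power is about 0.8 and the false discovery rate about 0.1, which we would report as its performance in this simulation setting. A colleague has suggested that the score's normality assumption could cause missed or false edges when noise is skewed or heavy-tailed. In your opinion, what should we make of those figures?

Let's put the generating model on one side of the board and the score on the other. We generate each variable as a linear function of its parents plus independent Gaussian noise. We score it by least squares, which is maximum likelihood for exactly that model, with a BIC penalty. The two sides match.

Now we can weigh our colleague's concern. With heavy tails, a few extreme observations can create or obscure a regression relationship, and strong skew can affect behaviour in small samples. For that to distort these figures, though, the simulated noise would have to depart from normality, and we draw it from a Gaussian by construction. Its contribution here is zero. It is a reasonable question about other data, which a separate simulation could answer.

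We might also ask whether we are penalizing the method for something it cannot learn. With this score, different graphs can fit equally well while disagreeing on some arrow directions. But those equivalent graphs share the same adjacencies, and we ignore direction when counting edges, so that ambiguity costs us nothing. Any errors from finite samples, local optima in hill climbing or bootstrap aggregation are part of the performance we set out to measure, and comparison with the known graph counts them properly.

So we should take the figures at face value and report them as planned. In this linear Gaussian setting, at the sample size, network size, signal strength and tuning used, DAGBagM recovers on average about 80% of the true connections, and about 10% of the connections it reports are false. The normality objection does not undermine that claim, and we need no further experiment to make it.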